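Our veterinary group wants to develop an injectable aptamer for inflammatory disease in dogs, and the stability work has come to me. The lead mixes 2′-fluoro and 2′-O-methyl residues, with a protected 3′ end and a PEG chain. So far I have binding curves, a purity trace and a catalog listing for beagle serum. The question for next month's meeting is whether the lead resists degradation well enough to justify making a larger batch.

The routine answer would be one half-life in purchased beagle serum, checked against a 24-hour limit. Its weakness is that the number describes the serum as much as the lead. Among humans, the choice of serum can move a modified aptamer's half-life over tenfold, enough to reverse a verdict. I do not know the spread among dogs, so I should measure it, with a proven molecule alongside to show how severe each serum is.

1. I will collect sera from three or more unrelated dogs, without pooling or heat inactivation. Human serum cannot substitute for them.

2. I will obtain pegaptanib as the reference, since it has similar chemistry and shares our lead's PEGylation and end protection.

3. A pilot with the reference will order the sera by activity. I will bank the fastest for future leads.

4. Lead and reference will be incubated side by side in each serum at 37 °C, with concentration and serum fraction held equal. The zero sample gets quenched before the aptamer goes in. Further samples follow at 5, 15 and 30 minutes and 1, 2, 4, 8 and 24 hours, shifted as needed to surround each half-life.

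5. I will quantify intact material by denaturing PAGE, fit exp(−kt), and compute 0.693/k. Curves that end above 50% yield only a minimum half-life.

6. For each dog, I will report the lead's half-life divided by the reference's. Two flat curves mean I need more active serum.

7. Scale-up makes sense if the lead ties or wins in the fastest serum and persists long enough for treatment in the rest. Consistent losses mean new chemistry. I will repeat narrow outcomes independently and test the survivors for binding.

At the meeting, I must say that this criterion is unproven in dogs and borrows a human eye drug as its standard. Kidney clearance also limits exposure, so only dosing animals will establish time in circulation.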